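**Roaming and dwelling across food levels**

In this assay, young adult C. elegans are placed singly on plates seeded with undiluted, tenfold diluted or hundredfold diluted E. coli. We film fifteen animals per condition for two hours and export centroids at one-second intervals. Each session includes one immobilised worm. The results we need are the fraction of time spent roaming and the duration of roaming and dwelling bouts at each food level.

A quick fit can report bouts of seconds where the behaviour lasts minutes. Gaussian emissions in a hidden Markov model treat one outlying frame as decisive, and taking logarithms does not cure this. Steps 3 and 4 matter most.

1. **Mark reversals.** Set r = 1 if adjacent velocities satisfy v₁·v₂ < 0. Turning angle mostly reflects these events and is otherwise unreliable in slow worms.
2. **Prepare speed and acceleration.** Take acceleration as |v₂−v₁|/Δt, substituting |v₂+v₁|/Δt when r = 1. Retain it because it follows speed in dwelling but hardly in roaming. Form x from asinh(value/noise) of each, with noise from the immobilised worm, to avoid a long left tail.
3. **Use Student's t emissions.** Evaluate pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−3.5), with p the state's reversal probability, μ its mean, C the covariance, S = 0.6C and q = (x−μ)ᵀS⁻¹(x−μ). Heavy tails make extreme frames weak evidence.
4. **Constrain the fit.** Share C between states and hold the switching probability at Δt/86,400 s, so that no lone frame forces a change. Minute-long bouts remain possible. For rapid changes, try a time constant of 300 s.
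5. **Initialise and iterate.** Fit one state and divide it into two with slightly different speeds. Alternate forward-backward with posterior-weighted moment updates until the estimates settle.
6. **Relax once.** A single unconstrained pass supplies each state's covariance and transition rate.
7. **Validate.** Randomise frame order and refit. One state should dominate, since real persistence has been destroyed. Vary and report the time constant, which can alter durations severalfold.
8. **Compare food levels both ways.** Calculate occupancy with common states, then fit animals separately. Food changes roaming speed, which can masquerade as altered occupancy.

Do not use this procedure for events lasting one or two frames. The Gaussian failure is documented only qualitatively, so check both fits against video on a new rig. Longer time bins might also help, at a cost in resolution, but that is untested.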